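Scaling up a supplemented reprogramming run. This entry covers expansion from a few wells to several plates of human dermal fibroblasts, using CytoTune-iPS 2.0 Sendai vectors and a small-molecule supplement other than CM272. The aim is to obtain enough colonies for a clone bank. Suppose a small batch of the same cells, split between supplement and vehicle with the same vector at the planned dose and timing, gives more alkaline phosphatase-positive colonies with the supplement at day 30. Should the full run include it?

Include the supplement and scale up under the conditions of the small batch.

Additives do need care with Sendai. CM272 improves reprogramming of human fibroblasts with inducible lentivirus or episomal plasmids, yet it leaves no colonies when added after Sendai transduction. A benefit with another vector is therefore a poor basis for committing a large run, and extra plates cannot offset a total loss. Here the evidence comes from the very combination you intend to use, and it favours the supplement.

1. Match the run sheet to the split batch. Confirm that the cells, vector, supplement dose and timing agree, because the result applies to that combination.

2. Work out the number of wells. Divide the colonies you need by the colonies per well obtained with the supplement, then add your usual allowance for clones lost during picking. Ordinary planning by yield is sound because this combination produces colonies.

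3. Seed and transduce as before. Keep the cell density and the amount of vector per cell the same, so that the small batch remains a fair guide to the larger one.

4. Add the supplement at the same concentration, on the same days and for the same duration. Prepare a larger volume of the same medium, since a new dose or schedule would be a different treatment.

5. Feed the cultures on the normal schedule. Around day 30, stain representative wells and count alkaline phosphatase-positive colonies, so that the yield is recorded on the same basis as before.

6. Pick clones from unstained wells, then expand and characterise them as usual. Colony counts measure yield, and each banked line still needs its routine quality checks.

The split against vehicle is the check this pairing needed, so there is no reason to repeat it or change vectors. Order the plates and proceed with the supplement.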